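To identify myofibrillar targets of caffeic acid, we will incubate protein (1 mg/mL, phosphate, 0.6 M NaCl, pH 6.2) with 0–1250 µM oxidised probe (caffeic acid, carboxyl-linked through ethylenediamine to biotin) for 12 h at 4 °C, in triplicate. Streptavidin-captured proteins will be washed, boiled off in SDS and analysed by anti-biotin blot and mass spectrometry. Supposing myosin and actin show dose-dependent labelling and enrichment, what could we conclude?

Your two readouts respond to different things. Mass spectrometry of the eluate detects whatever stayed with the beads, while the blot detects biotin that still travels with a polypeptide after boiling in SDS.

That matters because myosin and actin bind each other, myosin forms filaments in low-salt washes, and oxidised catechols can cross-link proteins. Unlabelled protein could therefore be enriched, even dose-dependently, and this carry-over could be large. However, if neither protein carried adducts, you would see protein without a dose-dependent biotin signal at about 220 and 42 kDa. Noncovalently bound probe should separate during electrophoresis, and endogenous biotin or antibody background would appear at zero dose. Carry-over can inflate enrichment, but it cannot readily explain your blot.

The tag might also direct labelling, since it removes the carboxylate's charge and adds bulk. To overturn the identification, it would have to make these proteins react when they otherwise would not. That is unlikely, because the reactive catechol is intact and both proteins offer accessible nucleophiles, particularly cysteines, to its quinone. Rates and individual sites may shift, but the identities of the proteins should hold.

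Finally, myosin and actin make up most of this preparation, so even an indiscriminate electrophile would label them most strongly. Your top dose supplies 1250 nmol of probe per mg, roughly ten to twenty times the thiol content, so dose dependence says little about preference.

You could conclude that myosin and actin are covalently modified by the oxidised probe, and are very likely targets of oxidised caffeic acid under these conditions. That conclusion rests mainly on the blot and does not establish selectivity, the fraction modified or binding by unoxidised caffeic acid. If you want sites, look for adducted peptides after treatment with untagged oxidised caffeic acid.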